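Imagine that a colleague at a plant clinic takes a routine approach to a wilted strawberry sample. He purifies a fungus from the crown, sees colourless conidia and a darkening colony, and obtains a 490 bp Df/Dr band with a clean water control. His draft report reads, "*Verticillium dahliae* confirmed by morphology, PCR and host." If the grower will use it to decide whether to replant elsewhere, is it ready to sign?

The word "confirmed" goes beyond the evidence. A *Gibellulopsis nigrescens* culture can look plausible and yield the same Df/Dr band, and the host cannot distinguish two fungi that may share it. Nobody yet knows why the band appears. It is known from a single laboratory and might not occur at this clinic, but a water control cannot tell him that.

He should rerun the screen with known *G. nigrescens* DNA included. If that amplifies, every positive unknown at the clinic needs sequence confirmation. Even a screen that passes local validation, and is therefore worth keeping, does not suffice for a name that a grower will act on.

The essential addition is ITS. He should amplify it with ITS1/ITS4, obtain a Sanger read, align it with trusted references and trim everything to the same length. A tree rooted on *G. nigrescens* NR_149327 will separate the genera. He should avoid simply taking the first BLAST match, which can call *V. dahliae* "*V. longisporum*". Hold the report until the isolate has been placed in that tree.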